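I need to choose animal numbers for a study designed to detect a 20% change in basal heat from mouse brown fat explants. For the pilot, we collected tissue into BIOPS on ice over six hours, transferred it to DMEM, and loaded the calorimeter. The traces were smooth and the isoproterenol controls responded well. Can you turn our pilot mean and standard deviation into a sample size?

Repeat the pilot first. Icing can roughly halve basal heat, even with BIOPS and rewarming, while leaving stimulated output intact. Your controls therefore cannot vouch for that mean or its spread.

Collect into high-glucose DMEM with stabilized glutamine, HEPES and 1% BSA, maintained at 37 °C for six hours at most. Since small losses remain possible, include freshly dissected tissue and check the held-to-fresh basal ratio and its confidence interval. Then use the new between-mouse values: mice per group ≈ 16 × [SD/(0.2 × mean)]², for 80% power at two-sided 5% significance.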